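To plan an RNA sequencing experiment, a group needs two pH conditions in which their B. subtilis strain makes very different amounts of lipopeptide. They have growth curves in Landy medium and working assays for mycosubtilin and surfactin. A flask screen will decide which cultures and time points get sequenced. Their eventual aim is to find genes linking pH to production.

Write each titer as P(pH, time) × B, where B represents the buffer's influence. A ratio between conditions isolates P only if B cancels. For mycosubtilin, B can be roughly six times smaller with 100 mM MES than with MOPS, so choosing buffers by pKa could mean sequencing a buffer response.

Hence, use 100 mM MOPS throughout and record the slightly larger drift. Because P varies with time, sample twice daily through day three or later: surfactin can lag, and mycosubtilin can recede. Evidence on B is sparse, so compare buffers at matched pH.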